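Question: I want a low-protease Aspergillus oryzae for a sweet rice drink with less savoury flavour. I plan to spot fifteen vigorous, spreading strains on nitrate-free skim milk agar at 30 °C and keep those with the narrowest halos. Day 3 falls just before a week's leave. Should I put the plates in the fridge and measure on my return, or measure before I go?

Best answer: You are selecting for a small signal, read around something that keeps getting bigger. When a producer can cover its own traces, such a selection rewards fast covering as well as low production.

A. oryzae can grow across milk agar as quickly as it clears it. On day 3, a rapid spreader with plenty of protease could thus look ideal for your drink. Earlier readings may offer little, since enzyme takes time to accumulate.

Measure on your return. Cold halts this mould but lets its secreted protease continue digesting, which brings the halo out past the edge. After the three days at 30 °C, outline each colony, bag the plates, and leave them all at 4 °C for seven days. Then shortlist the narrowest halos, and confirm those strains with a supernatant assay.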